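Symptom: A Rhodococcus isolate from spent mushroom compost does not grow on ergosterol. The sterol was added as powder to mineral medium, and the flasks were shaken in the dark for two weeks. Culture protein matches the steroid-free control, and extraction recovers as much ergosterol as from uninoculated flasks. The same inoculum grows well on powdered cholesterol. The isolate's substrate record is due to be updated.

Action: Before recording a negative, repeat the ergosterol test with no carrier, with methyl-β-cyclodextrin and with tyloxapol, at levels the isolate tolerates. Give each condition steroid-free and uninoculated controls. Use both carriers, in separate flasks, because either may work where the other fails. Delivery needs depend on the particular strain and steroid, so neither growth on cholesterol nor water solubility tells you whether powder is adequate. Evidence for this comes from a few strains on other steroids, so let your flasks decide. Reproducible net growth with ergosterol removal in any one condition counts as positive.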